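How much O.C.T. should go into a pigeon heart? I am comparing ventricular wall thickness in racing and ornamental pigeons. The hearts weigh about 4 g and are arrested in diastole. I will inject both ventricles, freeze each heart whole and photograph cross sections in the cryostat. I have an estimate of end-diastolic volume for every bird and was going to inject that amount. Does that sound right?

That is roughly three times too much. Give each ventricle half a predicted stroke volume, or 0.5 × 0.175 × M^1.05 mL, with M as heart mass in grams. For your 4 g hearts, that is about 0.38 mL.

Even one full stroke volume can split the right wall during freezing, probably because the medium expands as the tissue stiffens. You only need enough to outline the cavities. The fraction is a rule of thumb, so freeze spare pigeon hearts first, lower it if they tear, and use the same fraction for both breeds.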